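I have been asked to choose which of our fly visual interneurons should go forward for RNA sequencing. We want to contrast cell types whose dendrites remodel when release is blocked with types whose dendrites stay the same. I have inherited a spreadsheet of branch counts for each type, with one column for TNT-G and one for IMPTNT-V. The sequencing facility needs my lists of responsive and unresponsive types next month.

My unresponsive list depends on IMPTNT-V doing nothing, yet it may keep some activity and nudge branching itself. A cell that responds mildly to both constructs would land on the wrong list. The evidence comes from one cell type, so I need to measure this in ours.

Before sorting, I will add matched reporter-only flies (R) alongside inactivated (I) and active (T), then estimate T − R, I − R and T − I with confidence intervals. I will call a type unresponsive only if both comparisons with R exclude meaningful shifts.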